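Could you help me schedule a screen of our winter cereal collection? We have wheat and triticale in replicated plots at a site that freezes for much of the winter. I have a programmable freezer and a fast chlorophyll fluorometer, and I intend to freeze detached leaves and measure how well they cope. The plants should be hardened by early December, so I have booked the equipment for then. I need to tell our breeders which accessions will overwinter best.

Move your booking to late winter, probably February. The plants should have endured weeks of natural frost without yet resuming growth. Newly hardened leaves look ideal, but their scores usually bear little relation to survival. One untested explanation is that thylakoids only come to match the plant's tolerance after repeated freezing outdoors.

1. Pick about ten visibly undamaged leaves per accession, spread over the replicates. Bag them with ice to start nucleation.
2. In darkness, cool them from 0 to −18 °C at 1.5 °C per hour. Hold for four hours, then warm to 2 °C at the same rate.
3. Dark-adapt them for 30 minutes at room temperature. Apply a saturating pulse and record Fo, F300 (300 µs), FJ (2 ms) and Fm.
4. Work out φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
5. Derive trapping, TRo/CS = φPo × Fo, and electron transport, ETo/CS = TRo/CS × (1 − VJ). Add the reaction-center densities, RC/CSo = φPo × (VJ/Mo) × Fo and RC/CSm = φPo × (VJ/Mo) × Fm.
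6. Before ranking anything, correlate each indicator with dissipation, DIo/CS = Fo − TRo/CS, using accession means within one species and date. You want four negative coefficients, roughly −0.4 to −0.8. If any is positive, suspect incomplete acclimation and collect again later.
7. Once that passes, look for strong positive correlations with ETo/RC = (Mo/VJ)(1 − VJ). Their absence warns of excessive field injury, though the ranking may still be useful.
8. Report accessions with high values of the four indicators as the hardiest. Fv/Fm is less dependable for this.

Both checks were devised in hindsight, so verify important choices by freezing whole plants and scoring regrowth. You will also need that fallback if winter leaves the foliage badly damaged.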